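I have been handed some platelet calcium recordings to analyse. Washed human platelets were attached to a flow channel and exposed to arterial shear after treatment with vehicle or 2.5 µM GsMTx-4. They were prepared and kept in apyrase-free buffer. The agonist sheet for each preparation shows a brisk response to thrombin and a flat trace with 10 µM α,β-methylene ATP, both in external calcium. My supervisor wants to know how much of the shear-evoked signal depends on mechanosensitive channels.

Before dividing one number by another, I should ask what else the peptide could be inhibiting. At this dose it takes about 40% off calcium responses through the ATP-gated channel P2X1. That matters in whole blood, where ectonucleotidases keep P2X1 functional, and in washed platelets protected by apyrase. There I would need 1 µM NF449 on both sides of the comparison.

These platelets had no apyrase, so released ATP should have desensitised P2X1. The flat α,β-methylene ATP traces confirm that it is silent, while the thrombin responses show that the cells and dye work. There is no P2X1 signal for GsMTx-4 to remove, and the two existing conditions are enough.

For each preparation, I will take the shear-evoked rise above baseline and calculate 100 × (1 − G/C), where G is the rise with GsMTx-4 and C is the rise with vehicle. I will summarise across donors and call this the GsMTx-4-sensitive percentage of the vehicle response. Naming Piezo1 as the channel would take genetic evidence.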